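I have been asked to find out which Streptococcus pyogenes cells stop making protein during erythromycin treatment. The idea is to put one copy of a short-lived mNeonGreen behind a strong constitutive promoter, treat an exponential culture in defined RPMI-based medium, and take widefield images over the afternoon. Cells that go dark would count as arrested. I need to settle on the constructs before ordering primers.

For darkness to mean anything, I need cells that start out visible. My habit would be an ASV tag, but in at least one strain of this species it leaves single-copy mNeonGreen almost undetectable at about 300 ms. I could end up calling untreated cells arrested.

The native ssrA tag with its ending changed to LDD keeps growing cells visible. I mustn't mistake it for a stable control, since cultures lose roughly half their signal three hours into a translation block. Untagged mNeonGreen loses only about a sixth, so that will be my control. I should also be scoring dimming rather than darkness.

Those figures describe cultures, and individual cells may differ. I'll grow spectinomycin-sensitive LDD, untagged and promoterless strains to OD620 0.2, add 100 µg/mL spectinomycin or water, and measure cells at once and in fresh samples three hours on. I want blocked LDD cells about halved but above background, and blocked untagged cells nearly unchanged.

I'll order those three constructs, and start scoring only after that test and a pilot with erythromycin both show measurable fading.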